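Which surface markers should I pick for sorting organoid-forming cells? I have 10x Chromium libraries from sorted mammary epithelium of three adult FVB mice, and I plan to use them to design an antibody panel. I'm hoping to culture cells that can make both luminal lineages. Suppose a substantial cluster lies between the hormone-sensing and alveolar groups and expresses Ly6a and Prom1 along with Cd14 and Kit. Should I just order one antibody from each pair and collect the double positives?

Screen that cluster for doublets before ordering. A hormone-sensing cell and an alveolar cell sharing a barcode would give you that same marker list. In adult mouse mammary droplet data, some apparent intermediates carry doublet signatures even after sorting. They can imply an overall rate several times the roughly 10% or less expected from loading, likely because neighbors remain stuck together through dissociation. A big cluster is therefore no reassurance.

1. Go back to the unintegrated data and cluster each mouse separately. See whether the mixed cluster has more transcripts and genes than its parents, and whether any gene distinguishes it from both.

2. Score the cell cycle. Dividing luminal cells have high counts too, but genes such as Mki67 set them apart. Hold on to any cluster with its own markers or singlet-level counts.

3. Run DoubletFinder and see whether its calls crowd into your cluster. A 20% expected rate with pN = 0.25 is workable, with pK picked for each mouse.

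4. If suspicion remains, make a synthetic doublet. Take each parent's mean normalized expression, average the two gene by gene, and correlate the result with your cluster's mean. At least 0.99 is a working criterion, though it cannot decide the matter alone. Related cells already correlate highly, so run the comparison against each parent as well.

5. Remove the cluster only if it has high counts, no distinguishing markers, concentrated calls and a mixture match. Report it as putative doublets, since a real RNA-rich intermediate could look the same. Then merge the mice and repeat at 10%.

Before calling anything an intermediate, stain an aliquot of loading suspension, from your next run if necessary, for nuclei and one marker of each parent. Count the double-positive objects under a microscope. Attached pairs point to doublets, whereas single cells support true co-expression.

Spend the antibody budget on a population that survives the screen and shows up as single cells.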